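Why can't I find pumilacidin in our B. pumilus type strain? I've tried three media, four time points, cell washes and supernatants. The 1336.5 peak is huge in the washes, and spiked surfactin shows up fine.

Most likely it's the strain: the B. pumilus type strain, DSM 27, can lack detectable pumilacidin despite carrying the gene cluster, for reasons that are unclear. Pumilacidin stays mainly on cells, so your washes were the right place to look, and the spike shows detection works. The 1336.5 peak fits protonated plantazolicin, an unrelated peptide this strain does make, which suggests the washes are extracting well.

- Run a documented pumilacidin producer alongside yours, looking in the washes for a series 14 apart at roughly m/z 1050 to 1130. If only that strain shows it, record yours as not detected under these conditions and switch strains.
- If you spiked only supernatant, spike a wash too, as that huge peak could suppress weaker ions. LC-MS would reveal trace production.
- If you need the cause, check the genome for an intact srfA-like operon, sfp and comP/comA. Look for frameshifts, since antiSMASH can still call a broken cluster.

I wouldn't try more media. If you can't get a known producer, screen other B. pumilus isolates by drop collapse and confirm by MALDI.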